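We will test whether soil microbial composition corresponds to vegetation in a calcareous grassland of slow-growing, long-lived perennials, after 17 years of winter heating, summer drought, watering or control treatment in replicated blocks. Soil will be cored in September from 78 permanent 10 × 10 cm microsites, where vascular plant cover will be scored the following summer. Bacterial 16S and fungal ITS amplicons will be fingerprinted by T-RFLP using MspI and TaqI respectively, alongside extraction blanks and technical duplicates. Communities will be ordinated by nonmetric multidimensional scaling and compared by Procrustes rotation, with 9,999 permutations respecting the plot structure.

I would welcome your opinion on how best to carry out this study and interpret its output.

I first wonder about the nine to eleven months between coring and scoring the plants. To distort the match seriously, vegetation would have to change within a microsite by an amount approaching the differences between microsites. These perennials persist for years to decades, and their distribution reflects local soil and 17 years of treatment, roughly twenty times the gap. Cover will fluctuate a little, but I expect only a slight weakening of the correspondence.

Could coring itself change the vegetation? Each microsite covers 100 cm², so a 2 cm diameter core removes about 3%, whereas a 5 cm core removes about 20%. A narrow core only 5 cm deep supplies roughly 10–15 g of soil, against about 0.25 g per DNA extraction, so there is no need for damaging sampling.

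Shared causes matter more for interpretation. Climate treatment, soil depth and pH can each shape both plants and microbes, and could generate much of a match without either community driving the other. That would still be real correspondence, which is the stated question.

I would go ahead as planned, taking narrow cores to a consistent depth where possible and recording soil depth and pH. I would use the blanks and duplicates to set peak thresholds and bins, merge duplicates, convert peaks to relative abundances, and ordinate bacteria and fungi separately using Bray–Curtis dissimilarities. Each should have acceptable stress and the same number of dimensions as the plant ordination. I would report the Procrustes correlation, permutation P value and microsite residuals, noting that shuffling within plots tests fine-scale correspondence, while shuffling whole plots within blocks addresses correspondence between plots. A significant fit would mean that microsites with similar vegetation tend to hold similar dominant microbes. A weak fit would leave room for associations among rarer taxa that T-RFLP cannot resolve.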